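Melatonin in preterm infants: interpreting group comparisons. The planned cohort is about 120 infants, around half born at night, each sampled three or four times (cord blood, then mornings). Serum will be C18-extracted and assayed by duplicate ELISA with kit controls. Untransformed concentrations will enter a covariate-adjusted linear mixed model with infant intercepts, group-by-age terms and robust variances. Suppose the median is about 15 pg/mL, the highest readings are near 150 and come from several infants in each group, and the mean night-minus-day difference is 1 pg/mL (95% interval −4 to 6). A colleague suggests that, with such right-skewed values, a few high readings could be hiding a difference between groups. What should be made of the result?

Melatonin in cord blood has mostly crossed the placenta, so it reflects the mother's clock and the circumstances of delivery. After birth that supply stops, the immature liver clears it slowly, and the infant's pineal gland contributes little rhythmic output for weeks to months. Any effect of night birth should therefore be strongest in cord blood and fade across later mornings. Averaging over ages could dilute it, but the group-by-age terms already allow the birth contrast to be read separately. Once in stored serum, melatonin is reasonably stable, and both groups pass through the same extraction.

The colleague's concern is that high readings could either pull the means together or add enough noise to conceal a difference. One reading of 150 among roughly 200 per group moves that group's mean by about 0.7 pg/mL. Cancelling a true difference of 10 pg/mL would take roughly fifteen extra such readings in the day group. Here the high values come from several infants in each group, so an imbalance of that size is implausible.

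The added noise is real, but it is already reflected in the interval. Robust variances across about 120 infants should give reasonable coverage for a mean difference with this degree of skew, without requiring normally distributed concentrations. A log-scale analysis asks about proportional differences and might sharpen a small shift among typical values, but it would not invalidate the estimate for the means.

The result stands as showing no evident difference in mean melatonin, with the data compatible with night-born infants being about 4 pg/mL lower to 6 pg/mL higher. A large mean difference hidden by a few readings is unlikely, while a modest one remains possible against a median of 15. The estimate should be reported with its interval, the high values retained, and the age-specific contrasts shown alongside.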